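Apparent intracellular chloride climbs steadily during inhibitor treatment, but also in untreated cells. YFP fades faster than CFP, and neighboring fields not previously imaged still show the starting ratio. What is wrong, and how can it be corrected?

This is photobleaching. YFP is bleaching faster than CFP, so the YFP/CFP ratio falls and reads as rising chloride. The unexposed fields are the deciding evidence, because a real chloride or pH change across the coverslip would affect them too.

For the next run, reduce the total light dose:

- Cut excitation to about a quarter with a neutral density filter or lower LED power, and recover signal with 2 × 2 or 4 × 4 binning.
- Start with 50 to 100 ms exposures every 30 to 60 seconds, sampling faster only around rapid responses.
- Close the shutter between frames and focus in transmitted light. If you have an image splitter, collect both channels in one exposure.
- Record ten minutes of baseline, and check that vehicle-treated cells stay flat for the full experiment.

To check the new settings quickly, image two untreated fields at different frame rates. Any remaining bleaching should line up when plotted against exposure number, whereas drift that follows elapsed time suggests focus, temperature or pH.

Your existing data may be recoverable if treated and untreated cells were imaged identically. Subtract background from each channel, normalize each ratio to its starting value, and fit the untreated time course with a line or single exponential. Divide the treated ratios by that normalized curve before converting to chloride, because the calibration is nonlinear. Test the correction on control coverslips left out of the fit, which should come out flat. If the inhibitor effect is small compared with the correction, repeat the experiment.

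Should drift persist at the lowest usable illumination, image a fresh field at each time point and compare populations, or take only one image before and one after treatment. Calibrate on minimally exposed cells as well, since bleached cells will bias every concentration. Finally, keep frame timing identical between groups: some YFP dimming reverses in the dark, so pausing to add a drug can produce a false fall in chloride.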